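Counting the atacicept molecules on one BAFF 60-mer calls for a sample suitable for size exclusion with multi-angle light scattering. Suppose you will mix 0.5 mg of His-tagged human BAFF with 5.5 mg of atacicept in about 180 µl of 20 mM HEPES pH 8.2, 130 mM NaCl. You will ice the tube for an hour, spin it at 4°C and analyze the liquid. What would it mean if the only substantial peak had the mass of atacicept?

It would not mean that nothing bound. At these concentrations the complex comes out of solution on ice, and centrifugation removes it from your sample. Room temperature reverses this, so do not throw the sediment away as crosslinked protein.

Take it up in the same HEPES buffer on the bench, and keep the sample, autosampler and column at room temperature. Collect the early peak and confirm by negative staining that it contains single coated particles, because aggregates would inflate the mass. Then subtract the bare 60-mer's mass and divide by that of one atacicept.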